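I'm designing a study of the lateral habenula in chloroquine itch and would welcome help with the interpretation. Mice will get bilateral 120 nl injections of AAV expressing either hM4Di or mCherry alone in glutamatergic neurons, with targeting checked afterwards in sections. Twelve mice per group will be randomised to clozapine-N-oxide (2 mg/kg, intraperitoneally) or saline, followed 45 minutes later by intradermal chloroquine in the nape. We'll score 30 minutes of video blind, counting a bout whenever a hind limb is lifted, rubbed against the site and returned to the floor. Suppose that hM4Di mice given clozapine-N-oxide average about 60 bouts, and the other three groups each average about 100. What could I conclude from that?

The obvious reading is that activity in glutamatergic lateral habenula neurons promotes chloroquine-evoked scratching, since inhibiting them removes about 40% of the bouts. The mCherry group given clozapine-N-oxide shows that the drug, including any clozapine formed from it, does not cause the drop alone. The hM4Di group given saline does the same for receptor expression.

What could undo an itch interpretation is that scratching is a movement, so mice made weak or sluggish would also score lower. For that to explain the result, inhibiting these cells would have to hamper the animals enough to prevent two bouts in five. That is unlikely for this structure. The scratch pattern is generated in the spinal cord, while the lateral habenula mainly signals aversion and restrains midbrain dopamine neurons. Inhibiting it tends to leave movement intact or increase activity. Your small injections and histology address substantial spread into the neighbouring thalamus, and gross sedation or clumsy strokes would be visible in the videos you are already scoring.

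The straightforward reading therefore holds, provided that the virus-by-drug interaction is supported given the variation between mice. You could conclude that these neurons are needed for the full scratching response to chloroquine. The remaining 60 bouts could reflect incomplete inhibition or parallel pathways, and the counts do not separate the sensation of itch from its unpleasantness or the urge to scratch.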